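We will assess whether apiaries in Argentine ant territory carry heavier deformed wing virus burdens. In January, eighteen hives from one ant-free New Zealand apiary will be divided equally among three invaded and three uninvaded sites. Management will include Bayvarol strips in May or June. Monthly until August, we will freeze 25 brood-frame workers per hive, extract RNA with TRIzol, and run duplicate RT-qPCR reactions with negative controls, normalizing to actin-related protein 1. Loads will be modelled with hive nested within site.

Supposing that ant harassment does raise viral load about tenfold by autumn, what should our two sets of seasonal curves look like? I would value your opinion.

My starting point is that the assay measures viral RNA relative to bee RNA, whatever raised it. Without any ant effect, I would still expect both groups to climb through autumn as Varroa multiplies, possibly by several orders of magnitude, then decline after treatment as infected bees are replaced.

Could unequal mites create or hide a tenfold gap? They could between individual hives, but they would have to differ consistently between the two sets of sites. A shared source apiary and common management make that less likely, though local reinvasion remains possible. I would balance starting infestation, count mites monthly and treat all sites together, since a month's difference in Bayvarol timing could itself separate the curves.

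Could the reference transcript shift with stress? Perhaps, but a tenfold artefact needs about 3.3 cycles, which is unlikely and would show in the raw values.

I expect two curves that start together in January and both rise, with the invaded sites about one log10 higher around April or May. Both should then fall with a lag after Bayvarol, probably converging as winter reduces ant activity. Individual hives will overlap, and the evidence for ants will be the autumn gap across sites.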